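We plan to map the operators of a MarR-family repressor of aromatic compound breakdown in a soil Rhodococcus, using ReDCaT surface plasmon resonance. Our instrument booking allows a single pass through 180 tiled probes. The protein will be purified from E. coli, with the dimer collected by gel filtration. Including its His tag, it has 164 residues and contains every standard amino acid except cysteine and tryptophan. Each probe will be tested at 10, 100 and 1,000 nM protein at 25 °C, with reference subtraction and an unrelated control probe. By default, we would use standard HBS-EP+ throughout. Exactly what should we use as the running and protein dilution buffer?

With only one pass, I need the repressor to be competent to bind DNA from the first injection. HBS-EP+ provides HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% surfactant P20, so I should ask whether it lacks anything essential or contains anything harmful.

Oxidation is my first concern, because several MarR proteins are switched by cysteine chemistry, and an unintended disulfide could abolish binding across the whole screen. But this protein has no cysteine, so that cannot happen and a reducing agent has no job to do. The absence of tryptophan weakens absorbance at 280 nm, but tyrosine is present, and this affects quantification without bearing on the buffer.

The strongest case against the default is EDTA. If the protein needed a bound metal to hold its recognition helices in position, chelation could leave all 180 probes blank. Some MarR members, such as the zinc sensor AdcR, do work that way, and histidines and carboxylates can bind metal without cysteine. However, those proteins regulate metal homeostasis. Repressors of aromatic catabolism typically bind DNA without a cofactor and let go when the aromatic ligand or its CoA ester arrives. I have no reason to add metal, and adding ligand would probably work against me. EDTA also cannot disturb capture, since ReDCaT holds DNA through streptavidin and hybridisation, and it will scavenge stray nickel that might bridge His tags.

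Could the salt hide real sites or allow too much nonspecific binding? At 150 mM it is an ordinary condition for these dimers, the hundredfold concentration range covers a useful spread of affinities, and the unrelated probe will reveal general DNA stickiness. Gel filtration removes aggregates, while the surfactant limits adsorption losses at 10 nM.

I see little risk in the default. I would use standard HBS-EP+ (10 mM HEPES pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% P20), unsupplemented, for both running and protein dilution.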